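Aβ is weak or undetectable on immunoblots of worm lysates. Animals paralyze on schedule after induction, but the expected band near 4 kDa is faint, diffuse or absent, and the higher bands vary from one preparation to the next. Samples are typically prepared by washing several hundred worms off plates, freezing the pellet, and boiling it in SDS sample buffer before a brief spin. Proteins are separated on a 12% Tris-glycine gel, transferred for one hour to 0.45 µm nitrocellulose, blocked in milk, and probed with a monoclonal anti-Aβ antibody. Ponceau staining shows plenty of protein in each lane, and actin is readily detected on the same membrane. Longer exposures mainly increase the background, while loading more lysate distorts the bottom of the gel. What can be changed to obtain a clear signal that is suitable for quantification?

The likeliest problem is that Aβ is being lost in the gel and transfer. A 4 kDa peptide runs with the dye front on 12% Tris-glycine and passes readily through 0.45 µm membrane, even when actin looks fine. Switch to 16% Tris-Tricine, or 4 to 12% Bis-Tris with MES buffer, and 0.2 µm nitrocellulose. Start with a cold wet transfer at 100 V for 30 minutes in 20% methanol. Boil the membrane in PBS for five minutes before blocking to improve epitope exposure, then probe with 6E10 at about 1:1,000.

Incomplete extraction probably contributes to the variable upper bands. Collect equal numbers of worms at a fixed time after induction, wash away bacteria, sonicate in 2% SDS with protease inhibitors, and heat every sample identically. Load 20 to 30 µg.

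On the first run, include 1 to 50 ng of synthetic Aβ and a second membrane behind the first. Signal on the backing membrane means the transfer should be shortened. No standard on either points to detection, while a good standard with blank lysates points to extraction. In that case, dissolve the pellet in 70% formic acid and dry it before loading.

Quantify within the linear range against total protein, using three independent preparations. Report monomer separately, since SDS can create or disrupt oligomers.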